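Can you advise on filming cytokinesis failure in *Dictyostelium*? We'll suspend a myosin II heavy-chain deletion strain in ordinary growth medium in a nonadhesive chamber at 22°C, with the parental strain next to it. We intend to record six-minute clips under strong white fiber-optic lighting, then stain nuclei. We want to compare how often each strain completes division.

Your design can run as written. Lighting like yours restarts constriction in sea urchin embryos arrested with para-aminoblebbistatin, where myosin is present but inhibited. Your strain lacks the motor altogether, so there is no inhibition for light or warmth to relieve, and no dark comparison for release is needed.

Keep the cells suspended, since these mutants can divide by traction on a surface. Confirm that the parental cells divide in the chamber, record both strains identically, and go ahead with counting completed divisions and nuclei per cell.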